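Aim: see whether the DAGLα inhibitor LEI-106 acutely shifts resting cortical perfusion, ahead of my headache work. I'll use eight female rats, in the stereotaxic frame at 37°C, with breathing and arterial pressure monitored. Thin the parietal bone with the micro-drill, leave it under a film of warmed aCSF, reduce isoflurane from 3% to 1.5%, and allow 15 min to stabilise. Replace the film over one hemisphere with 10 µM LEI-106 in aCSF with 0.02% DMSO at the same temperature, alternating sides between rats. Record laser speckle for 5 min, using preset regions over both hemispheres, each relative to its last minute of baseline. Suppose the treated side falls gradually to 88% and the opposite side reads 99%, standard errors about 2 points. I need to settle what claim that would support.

Let's put 88 and 99 on the board and ask what else could separate them. We have only waited 15 minutes after drilling and lowering the isoflurane, which is a vasodilator, so perfusion could still be settling. But anaesthetic washout, blood pressure and carbon dioxide act on both hemispheres, and the opposite side has moved by just one point. Alternating sides also makes it unlikely that drilling effects would consistently follow the drug. Drift cannot reasonably supply an 11-point gap.

Next, only the treated side receives DMSO. At 0.02% we have about 3 mM, adding roughly 1% to the osmolarity of aCSF before any dilution across the bone. That is well below the concentrations usually associated with vascular effects, and those tend towards dilation. It is a poor candidate for a 12% fall.

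Then we have the fluid exchange itself, since speckle is sensitive to surface optics and flow is sensitive to cooling. However, the bone is already wet and the replacement is at the same temperature. A change in film thickness or reflection should mainly give us a step at the exchange, whereas we see a gradual decline, which fits a lipophilic compound diffusing through thin bone. Swapping the opposite film for vehicle at the same moment would be a cheap refinement, but we would not expect it to change the result.

So we can claim that topical 10 µM LEI-106 acutely lowers local resting cortical perfusion in isoflurane-anaesthetised female rats, by about 12% from baseline, or 11% relative to the opposite hemisphere, within five minutes. We should report the paired difference, which is roughly four times its standard error if the sides vary independently. That is consistent with DAGLα activity supporting resting flow, though assigning the effect to that enzyme or to 2-AG would take separate evidence.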